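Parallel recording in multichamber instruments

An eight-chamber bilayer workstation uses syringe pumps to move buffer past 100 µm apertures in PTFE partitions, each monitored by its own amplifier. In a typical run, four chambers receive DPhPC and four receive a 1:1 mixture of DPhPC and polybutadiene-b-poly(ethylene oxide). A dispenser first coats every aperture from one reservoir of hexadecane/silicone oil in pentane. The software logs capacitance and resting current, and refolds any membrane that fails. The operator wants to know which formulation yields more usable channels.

The customary approach is to count passing channels and trust the shared coating to make the contest fair. Its flaw is that the formulations respond differently to that coating. DPhPC seals with either hexadecane or hexadecane/silicone oil, but the hybrid is reported to leak with the latter. Automatic refolding does not help, because each new membrane is supported by the same oily rim. Repeated failures may then be scored against a perfectly serviceable polymer.

A meaningful yield requires an oil on which both formulations can seal.

1. Install fresh partitions, and clean or replace every chamber, reservoir and dispensing line that has held silicone oil.
2. Deliver a drop of 4% v/v hexadecane in pentane to all apertures. Program a pause of about two minutes.
3. Dispense buffer and then the appropriate formulation at 5 mg/mL in pentane. Pump the liquid below and back above the apertures, and hold for five to ten minutes.
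4. Log steady currents at 0 and 100 mV before any pores are added. Compute G = [I(V) − I(0)]/V for each channel, which removes that amplifier's current offset.
5. Count a channel as usable when its capacitance excludes an oil plug and G is below a working limit of about 0.1 nS.
6. To test the coating's role, run both formulations with the silicone mixture in separate hardware. Gather several independent preparations for all four pairings, without counting refolds as replicates. An excess leak unique to hybrids on silicone signals incompatibility.
7. When pores are introduced, calibrate their conductance separately in each formulation.

Knowledge of this effect is limited. It is a qualitative observation for a copolymer with blocks near 650 and 350 g/mol in 150 mM NaCl, and its mechanism is unsettled. Step 6 is therefore necessary before applying the rule to another polymer, mixing ratio or electrolyte.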